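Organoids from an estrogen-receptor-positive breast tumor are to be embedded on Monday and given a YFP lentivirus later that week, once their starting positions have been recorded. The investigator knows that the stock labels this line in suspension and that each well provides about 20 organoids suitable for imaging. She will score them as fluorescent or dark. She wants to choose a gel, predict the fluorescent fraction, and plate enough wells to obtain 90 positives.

A fluorescent organoid requires two events: vector must arrive, and transduction must follow. As a simple model, write the positive fraction as p = a × s, where a represents access and s is success given access. Suspension labeling shows that s is adequate. In set Matrigel, p is nonetheless almost zero, so a is limiting.

It seems to follow that a stays tiny in any gel whose gaps are filled with Matrigel, particularly if the rest is fine-meshed alginate. That inference fails. In a 1:1 mixture with 0.5 wt% alginate microgels, p approaches 0.9. Because s cannot exceed one, a must be at least as high. The physical cause remains unresolved, so p cannot be calculated from tabulated pore sizes.

To obtain this access, she should add acetic acid dropwise at 1:500 to 0.5 wt% alginate with 0.1 wt% calcium carbonate and stir at 1,000 rpm overnight. The gel is blended for one minute, sieved through 100 µm, and collected at 20,000g for 20 minutes. Two overnight medium exchanges neutralize and equilibrate it before a final pelleting. The packed slurry is mixed 1:1 with Matrigel at 4 °C, since more alginate would alter matrix mechanics. Organoids go in uniformly near the surface, where they grow best, and the mixture sets in 5–10 minutes at 37 °C. Vector then goes into the overlying medium.

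With n imageable organoids per well, W wells yield Wnp positives. Reaching N therefore requires W = N/(np). For p between 0.8 and 0.9, 90/(20p) rounds up to five or six wells.

That range has support from just one organoid type and reporter. She should replace it with a pilot value, varying dose and exposure beside vector-free, pure Matrigel and suspension controls. After a few days, she scores positive organoids and their labeled cell fractions across depths. Failure in the composite despite suspension success directs attention to dose, depth or microgel preparation. Because p counts whole organoids, uniform cell labeling still calls for suspension transduction and selection before embedding.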